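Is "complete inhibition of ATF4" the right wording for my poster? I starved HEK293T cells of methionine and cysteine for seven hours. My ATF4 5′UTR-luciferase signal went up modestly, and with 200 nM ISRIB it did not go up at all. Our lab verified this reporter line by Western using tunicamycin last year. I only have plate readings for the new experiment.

**Best answer:** So far you can say "blocked reporter induction." Starved cells can retain some induced ATF4 even when ISRIB flattens their modest luciferase response, and last year's ER stress check cannot exclude that.

Repeat with untreated, starved and tunicamycin groups, each with and without ISRIB, taking both Western and plate samples at seven hours. For each readout, work out (stress − stress with ISRIB)/(stress − untreated). Show both numbers and let the Western decide your wording. If a band persists above baseline under starvation while tunicamycin is fully blocked, write "partial inhibition."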